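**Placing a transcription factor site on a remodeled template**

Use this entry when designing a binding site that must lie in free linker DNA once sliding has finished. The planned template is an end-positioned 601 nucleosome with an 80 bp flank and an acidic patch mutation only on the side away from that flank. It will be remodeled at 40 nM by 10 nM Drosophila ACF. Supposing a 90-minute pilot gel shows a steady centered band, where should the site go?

Most people would put the site in a linker of the centered particle. Centering is an intermediate on this template, however, and further movement, which can take overnight to days with limiting ACF, could bury the site.

1. Before ordering DNA, run a time course with 100 nM ACF, 40 nM nucleosomes and 2 mM ATP. Excess enzyme shows both phases within an ordinary session.
2. Sample the 10 nM reaction overnight, because timing may vary with preparation and enzyme ratio.
3. Continue to about 90 hours at room temperature if the two disagree, bands are still changing or excess ACF is unavailable. Even then, sliding may be incomplete.
4. Carry no-ATP and wild-type controls throughout, since aging could also shift bands. Fix any drift, lost centering or disassembly before reading late lanes.
5. Locate the octamer by H2B(S53C) cross-linking, because mobility cannot tell the ends apart.
6. If only the mutant template moves on, and only with ATP, discard the centered map and put the site in DNA left free in the mapped late product.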